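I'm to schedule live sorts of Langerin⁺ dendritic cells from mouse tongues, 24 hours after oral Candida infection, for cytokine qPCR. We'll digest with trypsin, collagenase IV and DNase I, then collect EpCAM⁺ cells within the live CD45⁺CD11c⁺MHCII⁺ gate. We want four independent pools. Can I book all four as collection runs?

The obvious fear is leaving these cells trapped in the epithelium, but the trypsin deals with that. What catches my eye is a surface marker standing in for identity. Outside the setting where it was checked, such a marker can sweep in other populations, whose transcripts I'd misassign. O4 does this in reprogrammed fat cells, marking some that haven't become myelin-forming cells.

The tongue certainly punishes borrowed assumptions. Its Langerin⁺ dendritic cells are high for the supposed macrophage marker CD64, and they are what four days of CSF1R blockade removes during acute infection, while macrophage-like cells persist.

But am I borrowing anything? EpCAM is an established replacement for Langerin in live sorting from this very tissue and model, inside this parent gate. CD45 already excludes the EpCAM-bearing epithelial cells. I'll book four collection runs, each a day after its infection, and keep the gates as planned.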